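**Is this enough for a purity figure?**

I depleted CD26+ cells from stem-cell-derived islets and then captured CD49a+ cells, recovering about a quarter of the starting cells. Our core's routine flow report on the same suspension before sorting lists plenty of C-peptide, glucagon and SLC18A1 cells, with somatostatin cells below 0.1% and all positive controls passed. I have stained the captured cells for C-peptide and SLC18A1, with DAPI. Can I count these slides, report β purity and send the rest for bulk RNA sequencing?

**Best answer**

Yes, your slides will do for this batch.

That panel falls short when the starting material contains an appreciable δ population. Those cells can be captured alongside β cells during CD49a enrichment, and only a stain such as somatostatin would identify them. Labs have had mixed results on this, so it needs checking locally.

Your core's report already settles it. Somatostatin cells were below 0.1% of the very suspension you sorted, and the antibody worked. The largest possible δ share after sorting is the starting share divided by the fraction of all cells recovered. Even if you captured every one, that is less than 0.1% ÷ 0.25, or 0.4%, which hardly affects a purity estimate.

Go ahead in the usual way:

1. Choose fields across the slide where cells lie well apart, so that you can assign each signal to one nucleus. Set thresholds from your negative controls.
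2. Score several hundred DAPI+ cells as C-peptide-only, SLC18A1-only, positive for both or positive for neither.
3. Divide each count by the total number of nuclei. Report the C-peptide-only share as estimated β purity and the SLC18A1-only share as enterochromaffin carryover.
4. Attach a 95% counting margin of 1.96 × √(p(1−p)/n), where p is the share and n is the number scored. A share of 0.80 among 400 cells would carry a margin of about four percentage points.
5. If many cells have neither marker, stain a spare aliquot for glucagon, since depletion can leave some α cells behind.
6. Submit the RNA, describe the sample as β-enriched, and keep the counts with it.

You have no reason to repeat the staining with another antibody pair. Just read the same line of the core's report for each new differentiation, because the mixture of cells can change.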